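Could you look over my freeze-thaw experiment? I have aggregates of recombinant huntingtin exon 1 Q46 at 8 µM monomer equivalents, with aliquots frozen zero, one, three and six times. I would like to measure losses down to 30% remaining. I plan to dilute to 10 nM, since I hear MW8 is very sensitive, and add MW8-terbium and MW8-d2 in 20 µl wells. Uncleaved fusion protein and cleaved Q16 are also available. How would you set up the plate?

Change the concentration first, to about 500 nM final. In TR-FRET, MW8/MW8 detects these aggregates only above roughly 40 nM and spans about two log units. At 10 nM, intact and damaged aliquots would probably all match the blank. The picomolar sensitivity of this pair applies to electrochemiluminescence, where aggregates are captured and background is washed away.

1. Check your lowest expected sample. Thirty percent of 500 nM is 150 nM, nearly four times the approximate limit.

2. Scale the antibodies. A 6 µl well takes 1 ng MW8-terbium and 10 ng MW8-d2. Multiplying by 20/6 gives about 3.3 ng and 33 ng, which you can deliver in 10 µl.

3. Resuspend each aliquot and dilute it eightfold in buffer containing albumin and Tween-20. Combine 10 µl with 10 µl antibody mix, incubate for one hour at room temperature, and read the 665/615 nm ratio.

4. Before using the frozen aliquots, run unfrozen material in twofold steps from 4 µM to about 16 nM final, with replicate antibody-containing blanks. Your detection limit is the concentration giving the blank mean plus three standard deviations. The 40 nM figure rests on limited evidence and may shift with labeling, reader and aggregate structure.

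5. Settle on a concentration high in the proportional region, with 30% of it still several times your limit. If the signal is near blank, add more sample. If dilution raises the signal, suspect antigen excess and work below that region.

6. Include the uncleaved fusion and cleaved Q16 at matching concentrations. Both should read low, because MW8/MW8 prefers aggregates. Substituting 4C9/4C9 would gain little sensitivity, and that pair responds to both controls.

If you later need to measure just a few percent remaining, use electrochemiluminescence. Dilute much further for it, because unaggregated protein begins registering at about 1–20 nM.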